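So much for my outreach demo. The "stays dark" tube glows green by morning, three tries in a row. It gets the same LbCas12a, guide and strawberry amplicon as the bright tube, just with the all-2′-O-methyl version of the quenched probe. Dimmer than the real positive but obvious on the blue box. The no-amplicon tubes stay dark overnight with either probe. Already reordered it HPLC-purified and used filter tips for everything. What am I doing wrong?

Your technique sounds fine. Most likely, activated Cas12a is slowly cutting the 2′-O-methyl probe. Even at every position, the modification can slow LbCas12a without stopping it, and overnight is long enough for a little cleavage to show. Your dark no-amplicon tubes argue against dirty reagents or an unstable probe, so further purification won't help.

Here is what I'd change, in order of preference:

1. Use the ordinary probe in both tubes, and give the dark one water or a non-strawberry amplicon. You already know that leaving out the amplicon works overnight, and "no strawberry DNA, no glow" is easy to explain.

2. If the protected probe is the point of the demo, order it with locked nucleic acid (LNA) at every position, since partial LNA can still be cut. Protection by these chemistries varies between labs, so rehearse overnight with and without amplicon. To keep your current probe, shorten the reaction. Photograph both tubes at 15, 30, 60 and 120 minutes and pick the best contrast. If both light up too soon, try tenfold less amplicon.

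3. If you need to prepare the day before, stop both tubes at that best time with EDTA at about 25 mM final, then refrigerate them in foil. Use a pH 8 stock, since green dyes like fluorescein dim in acid.

Check the order sheet too, because a single unmodified DNA base between dye and quencher could provide an easier cutting site. Nuclease carried in with the amplicon is less likely, but one overnight tube of amplicon and modified probe in buffer without Cas12a will test it. If that glows, column-purify the amplicon.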